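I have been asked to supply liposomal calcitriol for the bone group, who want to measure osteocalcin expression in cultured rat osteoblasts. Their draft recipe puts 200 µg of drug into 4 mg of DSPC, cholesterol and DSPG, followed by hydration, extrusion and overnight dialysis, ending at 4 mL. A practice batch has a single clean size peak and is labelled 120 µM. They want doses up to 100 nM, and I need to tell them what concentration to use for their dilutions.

That label assumes every microgram reached the final tube. With DSPC and cholesterol, I should expect only about 2% to remain, so their intended 100 nM would be about 2 nM. The loss happens during preparation, which makes it just as relevant to bone cells as to any others. The clean size peak tells me nothing about it, and zeta potential would be no better.

First, I will ask whether they need a rigid bilayer. If they don't, I will substitute unsaturated DOPC for DSPC, which should bring retention to around 60%. Making the particles cationic would leave the problem in place.

Second, I need a working estimate. The stock in µM is 2.4 × µg of input × fraction retained / final mL. For 200 µg in 4 mL, that means about 2.4 µM with DSPC or 72 µM with DOPC.

Third, I will check feasibility. Reaching 100 nM takes about 42 µL of the DSPC stock per mL of culture, against 1.4 µL of the DOPC stock. DSPC could therefore serve at this low dose, provided the osteoblasts tolerate thirty times as much lipid.

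Fourth, I will keep samples from before extrusion and after dialysis and run reversed-phase chromatography for calcitriol and lipid. Loading in percent is 100 times the later drug concentration divided by the earlier one, adjusted for volume change. If the lipid comes through and the drug does not, loading was poor. If both fall together, I lost vesicles.

Fifth, I will label each batch with its assayed content and supply lipid-matched empty vesicles and free calcitriol for comparison. The practice batch and any stored stock need a fresh assay before use.

My planning percentages have not been widely confirmed, and our cholesterol content or dialysis conditions could move them. The bone group will get their dilution table once I have the chromatograms.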